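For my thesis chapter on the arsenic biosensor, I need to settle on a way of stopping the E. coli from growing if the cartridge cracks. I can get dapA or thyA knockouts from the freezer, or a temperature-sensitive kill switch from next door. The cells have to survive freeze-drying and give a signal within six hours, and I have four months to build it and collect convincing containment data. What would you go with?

I'd use the dapA knockout. Growing cells lyse without DAP, which is scarce in most environments. Thymine and thymidine are easier to scavenge, so thyA is my fallback. The kill switch could mutate or trigger during drying and storage, and depends on ambient temperature.

Freeze-dry in about 10% trehalose, with enough DAP in the cartridge to give 0.3 mM on rehydration. Test survival and the six-hour arsenic response in month one, while you can still switch.

For containment, plate at least 10^9 washed cells without DAP from each of three cultures, with viable counts, and watch for a week. LB may miss weak-walled escapees, so also use brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate, and base your claim on the higher frequency. Then crack cartridges into real water and soil samples and track survivors on selective DAP plates. Leaked DAP allows brief growth, and starved cells can persist, so report survival separately from escape.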